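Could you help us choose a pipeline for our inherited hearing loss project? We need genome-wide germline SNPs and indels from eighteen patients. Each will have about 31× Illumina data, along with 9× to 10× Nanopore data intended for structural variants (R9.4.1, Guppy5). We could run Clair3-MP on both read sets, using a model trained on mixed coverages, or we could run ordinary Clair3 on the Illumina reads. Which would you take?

Your Nanopore reads are a noisy chemistry at just a third of the depth of your already adequate Illumina reads. For that mix, take ordinary Clair3. You should expect around threefold more error, measured as 1 − F1, from Clair3-MP, and its training on mixed coverages does not prevent this.

Here is how I would proceed:

1. Call the patients' small variants from Illumina, and keep the long reads for the structural work.
2. Confirm the choice locally, as labs have had differing results. Use one chromosome of a reference sample with known variants, absent from training and sequenced with your chemistry, and reduce it to your depths.
3. Call it jointly, and also from each platform alone with your strongest caller for that platform.
4. Evaluate SNPs and indels separately, across the chromosome and within its hearing loss genes.
5. Work out (1 − joint F1)/(1 − best single-platform F1). Repeat on a fresh subsample if it sits near one.

Unless that figure is below one for the calls you depend on, take the Illumina-only VCFs into interpretation.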